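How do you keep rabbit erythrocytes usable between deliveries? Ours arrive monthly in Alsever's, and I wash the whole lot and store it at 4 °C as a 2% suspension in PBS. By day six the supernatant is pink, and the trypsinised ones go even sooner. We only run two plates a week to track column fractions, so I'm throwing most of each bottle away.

Leave the cells in Alsever's at 4 °C and wash only what you need that day. Its glucose keeps them going for about three to four weeks, whereas dilute cells in PBS starve and lyse.

Split each delivery aseptically into weekly aliquots. One plate takes about 5 mL of 2% suspension, or 0.1 mL of packed cells, so start with roughly 1 mL of stock. Wash three or four times at 500 g for five minutes, until the supernatant is colourless. Use trypsinised cells within a day, and include a frozen lectin aliquot on each plate to track sensitivity.

If the stock won't last the month, fix some while fresh with glutaraldehyde and quench with glycine. Fixed cells keep for months, but check that your lectin still agglutinates them.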